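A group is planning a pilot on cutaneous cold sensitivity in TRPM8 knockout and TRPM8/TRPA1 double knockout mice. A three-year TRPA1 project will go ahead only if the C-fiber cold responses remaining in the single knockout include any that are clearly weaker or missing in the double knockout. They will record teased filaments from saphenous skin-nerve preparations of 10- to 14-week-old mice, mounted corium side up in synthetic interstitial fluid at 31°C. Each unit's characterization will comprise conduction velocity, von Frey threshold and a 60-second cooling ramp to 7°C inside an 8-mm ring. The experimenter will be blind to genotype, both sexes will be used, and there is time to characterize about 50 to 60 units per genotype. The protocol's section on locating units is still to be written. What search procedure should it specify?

The customary search is to probe the skin with a glass rod and characterize each C fiber found. That misses mechanically insensitive cold fibers, and TRPA1 loss could itself alter which units respond to probing. Electrical searching avoids both problems, but shares another, which is that it spends the available recordings without regard to cold sensitivity. Only a minority of C fibers respond to cold, and fewer do without TRPM8. The remaining fraction is unknown, so 50 to 60 unselected units risk yielding only a handful of responders, too few to decide a three-year project.

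Searching with cold would concentrate the effort on the relevant fibers. Used alone, however, it cannot find a fiber whose response has disappeared. If TRPA1 loss silenced one subset and spared another, the survivors could look normal and the project could be wrongly rejected. A cold search therefore needs a denominator obtained independently of cold, which electrical stimulation can supply without full characterization of every fiber.

Other concerns matter less. Mounting corium side up gives cold fluid direct access, and blinding limits selection by the experimenter. A mild search stimulus could miss high-threshold responses, but reaching the ramp's final temperature answers that. Repeated cooling could alter later responses, although this is manageable with consistent timing.

The protocol should specify a cold search of electrically counted fibers. For each filament, stimulate the nerve trunk and count the distinguishable C-latency units, then apply cold interstitial fluid over the skin in a fixed pattern, bringing the surface to about 7°C. Localize and characterize every responding C fiber, however weak and whether or not it responds to probing, and log filaments with no responders. Compare genotypes on both responders per C fiber screened and the distribution of response strengths. Allow a fixed recovery at 31°C, for example five minutes, before each ramp. This is very likely to be more informative than a mechanical search, although loss of a rare subset could still escape detection.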